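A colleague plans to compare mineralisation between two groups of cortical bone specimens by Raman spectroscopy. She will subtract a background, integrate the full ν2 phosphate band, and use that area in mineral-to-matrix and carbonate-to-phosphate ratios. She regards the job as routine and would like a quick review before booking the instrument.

Ratios produced this way would overstate mineral relative to matrix and understate carbonate relative to phosphate. The full band takes in a shoulder at about 380–410 cm⁻¹ that belongs to the organic matrix. This is established at 633 nm for bovine cortical bone and for human maxilla and femur, so with other bones or lasers she should look for it near 393 cm⁻¹.

The essential revision is to her definition of phosphate area. Beginning with a mean spectrum, she should model 375–500 cm⁻¹ as five Gaussians, placing one near 392 cm⁻¹ and adding up just the other four. None of her background anchors should fall on the shoulder, where they could strip out phosphate intensity.

She could also simply integrate 410–460 cm⁻¹. Neither suggestion is backed by a head-to-head test. Matrix signal under the band stays in that window and may enter the fitted areas too.

My advice is to book the instrument, confirm that the fit holds steady on her individual spectra, and process both groups identically.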